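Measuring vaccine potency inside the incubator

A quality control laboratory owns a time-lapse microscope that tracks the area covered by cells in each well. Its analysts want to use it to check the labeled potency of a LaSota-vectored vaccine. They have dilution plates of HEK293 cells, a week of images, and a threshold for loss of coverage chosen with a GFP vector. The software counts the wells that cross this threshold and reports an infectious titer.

Such counts arise only when infection changes how a monolayer looks. A vaccine construct may round isolated HEK293 cells while barely altering coverage, so a threshold that suits a reporter can underestimate potency. DF-1 may not change visibly at all. Use adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, and set the software to recognize aggregates and monolayer disruption on days 4 and 7, using the vaccine itself and trypsin-treated mocks. Because evidence across constructs is sparse, verify the choice of cells and medium on triplicate plates.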